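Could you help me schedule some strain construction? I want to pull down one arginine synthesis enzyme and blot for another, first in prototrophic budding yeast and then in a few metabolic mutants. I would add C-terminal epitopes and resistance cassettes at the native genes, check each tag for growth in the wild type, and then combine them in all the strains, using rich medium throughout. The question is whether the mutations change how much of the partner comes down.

What catches my eye is that your final cells will have two tagged enzymes in one pathway, while your checks cover single tags in one genotype. In at least one prototrophic background, Arg2 and Arg5,6 can each be tagged without a visible growth change, yet cells with both tags require arginine. On rich medium you would miss that.

The wild type cannot vouch for the mutants either. Delete SAM5 and that pair grows without arginine, while tags on Arg7 and Arg5,6, each tolerated alone, together cause the requirement. I would schedule the work this way.

1. Decide where two tags are necessary. Use single-tagged strains for abundance measurements, and for pull-downs if you have a good antibody against the native partner.

2. Wherever you need both, build five strains per genotype: the untagged strain, each single-tagged strain and two independent double-tagged isolates. Verify the integrations and tagged proteins.

3. Wash away the rich medium and set each suspension to OD600 0.5. Make tenfold serial dilutions, and spot 3 μL onto minimal plates lacking arginine and onto plates containing 1 mM.

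4. Read each genotype against its own controls. Go ahead if both double-tagged isolates match them. If even one is weaker without arginine, set that pair aside.

5. After a failure, fall back on single tags if you can. Otherwise try moving or swapping one tag. This is not an established fix, so put the new strain through steps 2 to 4.

6. Keep the interpretation narrow. Why such pairs fail is unresolved, so an arginine requirement does not tell you that binding was lost. If you intend to claim normal arginine production, measure flux even in strains that grow well.

Put the plating between construction and your first lysates, and begin pull-downs only in the genotypes where your pair passes.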